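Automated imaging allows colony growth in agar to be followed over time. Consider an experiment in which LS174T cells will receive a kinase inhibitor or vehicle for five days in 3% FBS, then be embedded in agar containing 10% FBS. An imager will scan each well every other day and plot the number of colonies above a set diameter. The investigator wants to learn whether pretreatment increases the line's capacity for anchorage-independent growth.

Repeated imaging improves the counting, but every curve still depends on the state of the cells at plating. LS174T cells form colonies after culture in 10% FBS, and unsystematic observations indicate that they do so poorly after about five days in 3%, despite serum-rich agar. A treated curve that climbs above a flat vehicle curve may thus represent ordinary growth preserved or restored.

The design therefore needs two untreated cultures. One shares the treatment serum and isolates the inhibitor's effect in that medium. The other stays in 10% FBS and displays the line's normal capacity. Harvest all cultures identically, seed 5,000 viable cells per well of a 96-well plate, and apply one diameter threshold throughout. Reliable colonies in the 10% control within 10 to 20 days show that it is working.

When the untreated curves are similar, the serum-matched comparison suffices. When the 3% curve lies lower, retain both and add inhibitor pretreatment in 10% FBS. Conclude that capacity exceeds normal only if this curve rises above the untreated 10% curve.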